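A quick reader sees abundant human DNA and no malaria DNA in a blood-spot extract, and declares the sample uninfected. Yet overnight lysis in hot guanidine thiocyanate can itself erase a faint parasite signal that one hour would preserve. How it does so remains unknown.

Someone watching fly salivary gland nuclei enter replication raggedly after a 37 °C pulse might similarly decide that their heat-switched gene cannot synchronise them. At 35 °C it can, probably because transcription recovers more promptly.

Each reader takes the most forceful treatment for the best possible attempt, and blames the specimen for its failure.

Exercise.

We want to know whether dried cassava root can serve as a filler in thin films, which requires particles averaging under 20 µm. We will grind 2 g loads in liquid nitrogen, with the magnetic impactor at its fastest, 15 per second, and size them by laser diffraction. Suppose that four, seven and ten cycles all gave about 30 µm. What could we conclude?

Solution. Every run shares one extreme setting, the counterpart of the long lysis or hotter shock. The plateau would look like a property of cassava, and might lead us to reject a suitable filler. It would establish only that more time doesn't help at this rate.

A magnetic cryogenic mill can grind finest at an intermediate rate. Dried root that stalls at 15 per second can reach half the diameter at 10, although the evidence is slender and the cause unsettled. So shortening the treatment, as for blood spots, isn't the fix. Return to four 3-minute cycles and compare 8, 10, 12 and 15 per second on independent loads. If speed is responsible, a slower run should break through the plateau. Optimise duration at the best rate, and judge cassava by that powder.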